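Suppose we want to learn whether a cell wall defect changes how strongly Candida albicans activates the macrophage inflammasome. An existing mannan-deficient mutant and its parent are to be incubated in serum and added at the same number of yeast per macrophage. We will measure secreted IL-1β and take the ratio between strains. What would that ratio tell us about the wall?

Begin with what separates the dose from the reading. If each macrophage is offered M yeast, ingests a fraction u, and leaves a fraction s of those alive, its viable load before any fungal growth is L = M × u × s. At equal M, the ratio of mutant to parent loads is therefore the uptake ratio multiplied by the survival ratio. Equal dosing fixes neither.

Strain and serum can both change uptake. Unprimed, PMA-differentiated THP-1 cells ingest more of a certain streptolysin O-deficient streptococcus than of wild type, while releasing less IL-1β. Opsonization raises that mutant's uptake and draws the two responses together. For Candida, these effects have to be tested.

Dividing release by L would work only if release were proportional to load. Yet opsonized Francisella enters human macrophages in greater numbers and induces less IL-1β. We must therefore measure load and test its influence separately.

1. Because serum may change the comparison, infect with each strain both opsonized and unopsonized, and measure IL-1β in all four conditions.

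2. Because u may differ, count internal yeast by staining in different colours before and after permeabilization, checking that both walls stain. Penicillin and gentamicin will not remove external yeast.

3. Because s may differ, plate washed lysates early and at cytokine collection. Check by microscopy for attached yeast, clumps and hyphae, which distort colony counts.

4. If loads differ, drive u towards zero with cytochalasin D in all four conditions, alongside vehicle, and verify this by staining. Unaltered release argues against an uptake explanation. Reduced release supports a contribution, without giving activity per yeast.

5. Alternatively, vary M until L matches and compare release there, recognizing that external exposure is now unequal.

If loads and survival agree, we report the ratio at comparable load. Otherwise, we label it an equal-input ratio and carry out the block or titration before interpreting the wall's role.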